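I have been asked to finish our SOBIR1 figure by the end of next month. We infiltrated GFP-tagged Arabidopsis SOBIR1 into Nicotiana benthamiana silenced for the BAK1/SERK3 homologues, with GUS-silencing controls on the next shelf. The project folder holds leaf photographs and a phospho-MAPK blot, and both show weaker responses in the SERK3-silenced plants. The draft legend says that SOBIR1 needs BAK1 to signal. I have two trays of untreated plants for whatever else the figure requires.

Nothing in the folder tells me how much SOBIR1 was present. Kinase-dead SOBIR1 accumulates better than the active form, but I cannot assume that removing its partner does the same. In fact, SERK3 silencing lowers SOBIR1 protein, so both weak responses could reflect missing receptor.

First I will repeat the infiltration with P19 in silenced and control plants and harvest at about 40 hours, before collapse. Crude extract may show nothing, so I will pull down the GFP fusion from equal total protein and work out the fold change. A drop makes the photographs ambiguous, and may leave too little material for measuring phosphorylation.

The untreated trays get the experiment that matters most. I will co-express SOBIR1 with GUS, wild-type BAK1, BAK1 D416N or BAK1 C408Y, leaving BAK1 untagged. Both variants compete with the endogenous co-receptor. D416N is kinase-dead, while C408Y impairs immunity but keeps most kinase activity. I will start at an OD600 of 0.5 per construct and 1 for P19, and keep some leaves for scoring death.

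After immunoprecipitation, I will stain one gel with Pro-Q Diamond and then Sypro Ruby. My readout is Pro-Q divided by Sypro for the SOBIR1 band, with GUS set to 100%. A kinase-dead SOBIR1 lane will show the background. If receptor amounts differ between BAK1 treatments, I will adjust the inoculum and repeat. The legend can stay if the variants give less death and a lower ratio than wild-type BAK1 at comparable receptor levels.

I will also try the variants against Cf-4 with Avr4, to see whether the requirement extends to a ligand-triggered response.

I must keep the wording modest. Silencing may hit other SERKs, and these stunted plants might express any transgene poorly. Stabilisation by BAK1 is unproven, so I would need SOBIR1 transcript levels and an unrelated membrane protein before suggesting it. Nor will my ratios show who phosphorylates whom, or in what order.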